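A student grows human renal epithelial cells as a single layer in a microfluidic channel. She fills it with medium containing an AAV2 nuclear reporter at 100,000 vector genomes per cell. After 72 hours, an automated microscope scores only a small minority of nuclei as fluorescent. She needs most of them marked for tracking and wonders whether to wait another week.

The vector is AAV2, and it is failing on directly exposed cells.

**1. What does that suggest?** With no tissue to penetrate, suspect the capsid. AAV2 may label only a tenth of a renal monolayer.

**2. What should she try before waiting longer?** She should try AAV6, which can label nearly all such cells within three days.

**3. How can she confirm this?** The evidence is narrow, so she should compare both capsids in parallel channels, matching cassette and dose, and score positive nuclei at 72 hours against an untreated channel.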